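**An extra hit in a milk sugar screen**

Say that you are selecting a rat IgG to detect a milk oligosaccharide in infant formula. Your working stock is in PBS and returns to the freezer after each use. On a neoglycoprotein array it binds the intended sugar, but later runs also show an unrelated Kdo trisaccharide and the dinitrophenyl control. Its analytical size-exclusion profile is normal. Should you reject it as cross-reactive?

Extra spots like these can arise when IgG is frozen and thawed in plain PBS. They intensify with each round, and a normal size-exclusion profile does not exclude them. Array a never-frozen preparation beside your stock at the same concentration, watching those two spots. For future stocks, reduce the effect by adding one volume of 1 M trehalose to four of antibody before freezing, allowing for the dilution, and store one-use portions at −80 °C. If the unfrozen preparation binds only the milk sugar, keep the candidate and replace the working stock.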